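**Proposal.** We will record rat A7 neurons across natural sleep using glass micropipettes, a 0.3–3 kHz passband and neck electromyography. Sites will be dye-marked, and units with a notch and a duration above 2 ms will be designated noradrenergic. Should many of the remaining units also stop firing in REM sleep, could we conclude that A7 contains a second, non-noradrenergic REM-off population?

**Review.** Your second population is defined entirely by failing a checklist. Any leftover category collects the true cases that the checklist was too narrow to admit, and these can masquerade as a discovery. In vessel tracking, port calls without an in-port transmission get treated as time at sea, creating long voyages that never occurred.

Your new population could likewise consist of noradrenergic cells with unremarkable spikes, so the conclusion would not follow.

In A7, putative noradrenergic spikes commonly have no notch, and total duration separates them poorly. Please classify instead by the delay of the trough relative to the first phase. Divide onset-to-trough time (D3) by onset-to-zero-crossing time (D2), blind to sleep behaviour, and regard values above about 1.7 as candidates when the site lies among tyrosine hydroxylase-positive neurons. The ratio is only a screen, so if REM-off cells remain below it, label them juxtacellularly and stain them before calling them non-noradrenergic.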